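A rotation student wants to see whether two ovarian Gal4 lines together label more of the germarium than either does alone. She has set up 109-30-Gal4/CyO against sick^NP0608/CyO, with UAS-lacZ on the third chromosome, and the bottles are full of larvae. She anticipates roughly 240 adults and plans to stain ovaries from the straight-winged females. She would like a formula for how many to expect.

Fertilization produces four equally frequent genotypes. CyO/CyO dies, the two curly classes each survive with weight 1, and 109-30-Gal4/sick^NP0608 survives with weight v. The straight-winged fraction is therefore f = v/(2 + v), giving her 120f females.

Assuming a harmless driver sets v = 1 and predicts one third, or 40 females. However, 109-30-Gal4 is itself a *sickie* insertion that fails to complement lethal sick^NP0608. Thus v, f and her yield are all approximately zero. Scoring her bottles will check for rare survivors, but she should cross each driver to UAS-lacZ separately.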